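A fly strain that dies early in sealed microplate wells is easily taken for one that ages fast. Yet weekly plate changes suit some strains and harm others, probably through condensed water, and the sensitive ones survive better with changes every two or three days. One thriving strain doesn't clear the housing.

Whenever tolerances differ, a common routine makes some candidates look worse than they can be.

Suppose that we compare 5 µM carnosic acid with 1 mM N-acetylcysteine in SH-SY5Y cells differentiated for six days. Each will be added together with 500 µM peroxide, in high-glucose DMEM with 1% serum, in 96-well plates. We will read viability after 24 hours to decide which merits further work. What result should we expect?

Match the parts first.

| Fly assay | Cell assay |
|---|---|
| Weekly changes for all | One medium for all |
| Tolerant strain | N-acetylcysteine |
| Sensitive strain | Carnosic acid |
| "It ages fast" | "It cannot protect" |

The analogy tells you where to look, but which compound suffers is a fact you have to learn. Expect rescue by N-acetylcysteine and little or none by carnosic acid. Rejecting the latter would be a mistake, because it protects strongly in Neurobasal, even without pretreatment. N-acetylcysteine protects in both. The evidence comes from one laboratory, and the cause is unknown.

To make the decision soundly, add plates switched one day beforehand to phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 and no serum. The same peroxide dose costs roughly twice as much viability there, so titrate it separately and compare protection at matched injury before rejecting either compound.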